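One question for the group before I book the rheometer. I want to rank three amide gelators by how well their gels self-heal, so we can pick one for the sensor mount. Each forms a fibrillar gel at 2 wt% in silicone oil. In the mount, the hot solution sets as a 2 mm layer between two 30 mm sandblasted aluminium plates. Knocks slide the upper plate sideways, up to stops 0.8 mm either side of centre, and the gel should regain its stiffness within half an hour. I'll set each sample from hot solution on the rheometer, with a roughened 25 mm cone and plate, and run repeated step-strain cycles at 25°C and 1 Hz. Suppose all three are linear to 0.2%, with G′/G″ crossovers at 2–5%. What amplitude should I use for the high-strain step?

A conventional high step would be 100% strain, comfortably beyond every crossover. However, recovery in a fibrillar gel can depend strongly on the damage imposed. Moderate strain may only separate junctions, whereas larger strain may break fibres that regrow slowly at room temperature. Clean, repeatable curves could therefore rank the gelators for damage that the mount never experiences. A step just above crossover, such as 10%, carries the opposite risk.

The mount supplies the relevant value. A displacement of 0.8 mm across a 2 mm layer is 40% strain. Travel from stop to stop is 80%, but oscillatory amplitude is measured from the centre, so 40% already covers it. This is 8 to 20 times the crossover strains, enough to yield all three gels. Scaling the amplitude to each crossover would be less useful, because the stops impose the same limit whichever gel is fitted.

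Thermal history is reasonably matched, since both samples and mount are set from hot solution. A knock is probably faster than a 1 Hz cycle, but a brief step reproduces its maximum excursion, which is reasonable for ranking. The cone gives uniform strain, as the sliding plates approximately do, and roughened surfaces in both limit slip.

The remaining assumption is that equal nominal strain causes equal damage in the narrow cone gap and the thicker layer. If a gel fractures along one plane, or its fibres span the gap, recovery could depend on thickness. Nothing stated shows that this happens, so it warrants only a short comparison.

Use 40% for the high step, lasting the same few cycles for each gel, followed by 30 minutes at 0.1%, and rank by the fraction of the original G′ regained over repeated rounds. Confidence in that amplitude is high. Before adopting the winner, repeat its test once between roughened parallel plates at a 2 mm gap and 40% rim strain.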